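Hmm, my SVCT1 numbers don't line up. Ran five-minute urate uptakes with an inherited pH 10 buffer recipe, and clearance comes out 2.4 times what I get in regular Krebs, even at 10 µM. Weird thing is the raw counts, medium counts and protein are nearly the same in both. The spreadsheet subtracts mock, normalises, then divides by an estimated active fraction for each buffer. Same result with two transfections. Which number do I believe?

Believe the clearance before the active fraction correction. SVCT1 takes up urate about equally well at pH 7.4 and 10 over five minutes, so your matching counts are what I'd expect. The 2.4-fold difference almost certainly comes from the spreadsheet: dividing by about 0.42 at pH 10 and nearly 1 in Krebs would produce it with every transfection.

1. Set both fractions to 1. Calculate clearance as mock-subtracted cell counts divided by medium counts per µL, minutes and mg protein. The results should now agree.

2. If a gap remains, compare the mock values, then check cell references and aliquot volumes by working through one well from each buffer by hand.

3. Report clearance based on total urate, using Krebs as your physiological value. Leave out the corrected figure.

The fraction probably represents urate monoanion, assuming that is the only form SVCT1 carries, perhaps with a penalty for alkaline stress. Neither discount should be applied here, though equal uptake doesn't prove that the dianion is transported. The estimate is also fragile: a second pKa of 9.8 gives about 39% at pH 10, while 10.3 gives 67%. Using 10 µM doesn't help, because the fraction is independent of concentration.

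The inherited buffer is probably meant for dissolving millimolar urate for dose curves. Before using it that way, measure its pH at assay temperature after five minutes on cells, check that they stay intact, and compare its sodium with Krebs. Report any Km and Vmax as pH 10 values, since both could shift despite equal tracer uptake. If pH dependence matters to your project, follow up with a sodium-matched pH series, as modest differences remain possible.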